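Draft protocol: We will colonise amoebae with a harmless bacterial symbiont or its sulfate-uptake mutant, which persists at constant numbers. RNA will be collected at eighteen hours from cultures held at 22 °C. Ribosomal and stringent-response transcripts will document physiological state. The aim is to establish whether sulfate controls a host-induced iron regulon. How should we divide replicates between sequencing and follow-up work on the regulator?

Comments: The allocation rests on judging activity from a single census. A pool can stay the same size while traffic through it slows greatly. Mice with sluggish macrophages, for example, can accumulate normal numbers at an inflamed site, possibly because arrival and departure both fall.

Your census is of transcripts, and only of their proportions. In macrophages, an uptake mutant can retain normal ribosomal and stringent-response profiles after losing the ability to induce even an unrelated gene. Whether this happens in amoebae is unknown. If it does, extra replicates would only make a false sulfate–iron link look more convincing.

Spend the first cultures on general responsiveness:

1. Give both strains an anhydrotetracycline-inducible fluorescent reporter and confirm induction in culture.
2. Find the shortest pulse that separates wild type from vehicle inside amoebae.
3. In, say, three independent colonisations, induce separate groups soon after entry and at eighteen hours, each with vehicle controls.
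4. Score responders among all bacteria, identified by an independent label, and measure viable counts.
5. Commit replicates to the regulator if the mutant's late response is preserved. Its loss in viable cells indicates quiescence, provided wild type still responds.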